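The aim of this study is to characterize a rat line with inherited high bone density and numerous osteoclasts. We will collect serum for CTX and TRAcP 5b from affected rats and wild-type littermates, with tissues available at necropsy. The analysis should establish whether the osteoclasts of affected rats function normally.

The primary outcome will be pit volume per cultured osteoclast. In mice lacking Snx10 throughout the body, CTX can be around two and a half times normal although their osteoclasts scarcely resorb mineral in culture. Whether rats share this mismatch is unknown, as is the relative diagnostic accuracy of the two assays, so we will obtain both measurements.

We will measure CTX in about six rats per genotype and differentiate equal numbers of their precursors on bone slices, which test collagen digestion as well as mineral removal. If bone occupies the affected marrow cavities, spleen will supply the cells for both groups. Runs with negligible wild-type resorption will be repeated.

The ratio of CTX to TRAcP 5b will not decide the outcome, because a resorption defect might also reduce TRAP secretion.

If pits are normal, CTX will be interpreted only with histology, since resorption could still fail in the rat. If osteoclasts form but excavate poorly, we will classify them as defective at any CTX concentration.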